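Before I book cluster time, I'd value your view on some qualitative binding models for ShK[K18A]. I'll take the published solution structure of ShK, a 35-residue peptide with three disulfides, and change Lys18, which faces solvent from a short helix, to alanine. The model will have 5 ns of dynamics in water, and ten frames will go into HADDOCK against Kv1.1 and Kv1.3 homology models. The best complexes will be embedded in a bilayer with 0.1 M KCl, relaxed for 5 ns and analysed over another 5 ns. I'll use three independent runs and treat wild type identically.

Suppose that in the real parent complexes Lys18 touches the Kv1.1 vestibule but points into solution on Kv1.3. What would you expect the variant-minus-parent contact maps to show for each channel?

Your maps inherit everything from the starting structure, so the first place to lose the answer is the fold. If K18A really refolded, 5 ns in water would not show it, and you would dock the wrong shape. That would take a substantial rearrangement of the binding face, though. You are replacing a solvent-facing residue with one that favours helices, in a peptide held by three disulfides. No core packing is removed, so the parent scaffold is a sound starting point.

The ten frames then pass into docking, where alternative poses get left behind. Removing one positive charge could reorder similarly scored poses, and 10 ns in a bilayer would not undo a wrong rotation. That would appear as contact changes all over the interface. However, the main anchors, including Lys22 in the pore and neighbouring Tyr23, remain intact, so both peptides should favour the same orientation. Check that the top clusters agree, and that the parent models reproduce the Lys18 placement you describe, since the homology models' outer loops are their least certain part.

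Finally, the trajectories become contact frequencies. Flexible side chains can swap partners over nanoseconds, so subtraction will leave some scattered signal. A persistent Lys18 contact falling to nearly zero should stand above this, although a fleeting one would be less clear. Alanine may retain a backbone or beta-carbon contact, so side-chain maps will be the most informative.

I would expect the Kv1.1 difference map to show a localised loss at position 18 against its vestibule partners, including any salt bridge to an acidic residue, with perhaps small adjustments nearby. The Kv1.3 map should be essentially flat within run-to-run variation, because there was no contact to lose. Pore-anchoring contacts should persist in both. That would support a qualitative explanation for greater Kv1.3 selectivity without giving its magnitude, and the plan is worth the cluster time.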